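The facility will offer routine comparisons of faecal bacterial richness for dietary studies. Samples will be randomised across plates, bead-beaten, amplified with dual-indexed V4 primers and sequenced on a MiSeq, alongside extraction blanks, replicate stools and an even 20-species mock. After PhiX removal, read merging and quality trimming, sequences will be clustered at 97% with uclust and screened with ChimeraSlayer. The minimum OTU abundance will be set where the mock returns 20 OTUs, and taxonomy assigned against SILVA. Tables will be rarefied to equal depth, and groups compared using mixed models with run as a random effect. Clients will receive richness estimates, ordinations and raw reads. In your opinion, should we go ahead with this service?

Richness depends heavily on rare organisms, so what matters is which steps create or remove rare sequences. Bead-beating and V4 primers favour some taxa, but consistent handling makes that tolerable for comparisons. Reagent contamination is usually minor in stool and is covered by your blanks. Randomisation, rarefaction and the run term reasonably address batch and depth.

Uclust and ChimeraSlayer are likely to leave spurious OTUs, and the abundance cutoff is meant to remove them. However, it also removes every real organism below that abundance. Your mock cannot show this loss, because each member sits at roughly 5%, whereas many faecal taxa lie below 0.1%. A cutoff could return exactly 20 OTUs while discarding much of a stool's real diversity.

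The target count is also unreliable. Related species can merge at 97% over V4, leaving room for artefacts among the 20, and stool reads leaking into the mock would push the cutoff higher. Replicate stools would not expose the problem, since they would lose the same taxa reproducibly.

Nor would the bias necessarily cancel between groups. If fibre makes a few organisms bloom, others can fall below the cutoff while still present, and the client would see an apparent loss of richness. Rarefying cannot restore them.

I would hold the richness service for two changes, as I am fairly confident the present calibration risks misleading clients. First, replace the tuning to 20 OTUs with error-model denoising, such as DADA2, clustering afterwards if clients want OTUs. Second, validate that pipeline on a staggered mock spanning roughly four orders of magnitude, run beside stools at your working depth and scored by sequence identity for both missed members and false detections. You can then launch, with richness defined as the taxa observed above a measured detection limit.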